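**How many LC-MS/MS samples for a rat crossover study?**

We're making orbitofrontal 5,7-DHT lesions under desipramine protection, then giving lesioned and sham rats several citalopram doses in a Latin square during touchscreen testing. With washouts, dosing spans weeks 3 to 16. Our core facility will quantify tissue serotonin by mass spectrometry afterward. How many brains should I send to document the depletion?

**Best answer:** Even mass spectrometry will probably find sham levels by then. Locally depleted orbitofrontal serotonin can rebound from roughly 20% of sham to normal within about three months, so your later doses may be tested in recovered rats.

Compress dosing into the early weeks. Send brains from an identically infused satellite cohort, with shams, collected when dosing starts, and another when it ends. Each group needs approximately 16 × (SD/expected deficit)² + 1 rats for 80% power at two-sided 0.05. The intervening recovery curve is poorly known, so pilot your window.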